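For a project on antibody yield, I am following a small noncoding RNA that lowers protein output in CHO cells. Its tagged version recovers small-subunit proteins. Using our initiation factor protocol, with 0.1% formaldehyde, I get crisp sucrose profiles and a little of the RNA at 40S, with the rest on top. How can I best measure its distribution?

Your 0.1% may be far too little to hold this RNA on ribosomes through the spin. Fix cells at 0, 0.5, 1, 2% and one higher concentration, each for 10 minutes at room temperature. After quenching and washing, sonicate in cold lysis buffer, because heavily fixed cells resist detergent while their polysomes tolerate sonication.

Calculate the RNA's share in fractions from 40S to the bottom. Use the concentration where it levels off, or the strongest that still lyses well, and give up the crisp peaks. Expect roughly 2%, pending your own titration.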